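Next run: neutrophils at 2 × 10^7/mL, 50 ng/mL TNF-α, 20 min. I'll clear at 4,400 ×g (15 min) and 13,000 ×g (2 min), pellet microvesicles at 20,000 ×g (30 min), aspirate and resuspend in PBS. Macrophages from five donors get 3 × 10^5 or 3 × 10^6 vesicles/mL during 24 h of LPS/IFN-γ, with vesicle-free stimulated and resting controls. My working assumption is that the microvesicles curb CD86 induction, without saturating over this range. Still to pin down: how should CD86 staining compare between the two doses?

The pellet isn't washed, so could carryover produce a dose response of its own? Exosomes mostly need around 100,000 ×g, so only a minor share should come down at 20,000 ×g. Aspiration leaves roughly 1–2% of the supernatant, which is diluted again in PBS and culture medium. That should put residual TNF-α at about a nanogram per mL or less, while macrophages given LPS/IFN-γ typically release several nanograms per mL themselves. It would also tend to support activation, the opposite of the effect I'm predicting. Neutrophil soluble products are diluted just as much, so carryover is unlikely to alter the ranking.

If suppression hasn't saturated, ten times more vesicles should curb induction further, though not necessarily tenfold. Baseline CD86 varies between donors, so I'll compare median fluorescence within each donor. Percent positive could stay high throughout.

CD86 staining should be lower at 3 × 10^6 than at 3 × 10^5 vesicles/mL, with both below the vesicle-free stimulated control and probably still above resting cells.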